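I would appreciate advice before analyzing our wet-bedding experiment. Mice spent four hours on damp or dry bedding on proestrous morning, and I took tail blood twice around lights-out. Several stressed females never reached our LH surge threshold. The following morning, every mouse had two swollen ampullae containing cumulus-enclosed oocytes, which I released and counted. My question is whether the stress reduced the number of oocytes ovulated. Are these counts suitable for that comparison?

They are suitable. Add the two sides for each mouse and compare groups, using the mouse as the unit.

Opening the remaining oviduct becomes necessary when a stressed female has an unswollen or empty ampulla, since she may have ovulated early and moved her oocytes onward. All your animals had cumulus-enclosed oocytes in both ampullae, which indicates approximately normal timing and leaves no apparent failure to explain.

Report LH separately. The females below threshold ovulated without a detected surge, which two blood samples can easily miss.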